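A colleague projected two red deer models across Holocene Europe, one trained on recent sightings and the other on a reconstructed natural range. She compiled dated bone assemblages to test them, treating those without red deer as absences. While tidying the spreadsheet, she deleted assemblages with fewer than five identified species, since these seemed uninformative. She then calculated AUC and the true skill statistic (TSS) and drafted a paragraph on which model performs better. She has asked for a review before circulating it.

The deleted assemblages had locations, and removing them changed which parts of the map were tested. Rich sites can fall disproportionately where a model predicts suitable conditions, even when they contain no red deer. If so, the deletion discarded easy true negatives along with missed presences. Specificity, TSS and AUC can then fall while sensitivity and precision rise, although neither model has changed. That is a reasonable provisional expectation, but its evidence is narrow, and cleaner absences could help if richness is unrelated to suitability.

She should restore the rows and use the cutoff to test the stability of her comparison.

1. Set each model's threshold from modern data and leave it fixed. Place each assemblage in all time slices overlapped by its date range. Check that the natural range was not drawn from these bones.
2. Among absences, compare the fractions of poor and rich sites predicted suitable. A larger fraction at rich sites means filtering will lower specificity. Repeat among presences, where a larger fraction means it will raise sensitivity.
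3. Score the full set, then require two species, three, and so on up to five or ten. Stop if presences or absences become scarce. Record both counts and prevalence each time.
4. Tally true positives (a), false positives (b), false negatives (c) and true negatives (d). Calculate sensitivity as a/(a+c), specificity as d/(b+d), and TSS as their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).
5. Compare the two models at each cutoff and see whether the same one leads. Rising prevalence can lift precision, Sørensen and F2 without added skill.
6. Give most weight to sensitivity, F2 and Sørensen, since even long lists can miss deer. Check for overprediction using modern fit, fossil TSS and AUC, and the scores from predicting deer everywhere.

Her paragraph should say whether the ranking survives. A declining AUC alone would discredit neither the models nor the filter.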